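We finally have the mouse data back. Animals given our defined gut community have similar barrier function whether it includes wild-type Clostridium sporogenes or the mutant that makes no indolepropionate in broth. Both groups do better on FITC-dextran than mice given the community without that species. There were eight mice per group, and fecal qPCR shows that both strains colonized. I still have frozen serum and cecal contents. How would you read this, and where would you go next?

C. sporogenes improves barrier function in your community, and it may do so without indolepropionate (IPA). But a mutant that makes none in broth doesn't guarantee a mouse without IPA, so I'd measure that before using more animals.

Run targeted LC-MS/MS on serum and cecal contents from all three groups, ideally with a labeled IPA standard. Include tryptophan, indolelactate and indoleacrylate, and aliquot at the first thaw. The result decides your next step:

1. If IPA is present in both colonized groups but absent without C. sporogenes, suspect cross-feeding. A neighbor could supply an intermediate downstream of the block, or finish converting one the mutant releases. Indolelactate, for example, could bypass an fldH defect but not an fldC defect. Grow the mutant with each member and test spent media in both directions. Also genotype the cecal DNA, since species-level qPCR would miss wild-type contamination.

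2. If IPA is high only with wild type, it is probably dispensable for most of this benefit. Look next at short-chain and branched-chain fatty acids, tryptamine and shifts in the other members, and compare the two strains' absolute cecal loads.

3. If IPA is present in all three groups, there is another source, probably a community member. Identify it in culture and drop or replace it before retesting.

4. If IPA is low everywhere, check spike recovery. If that is good, IPA is unlikely to explain the protection on this diet.

Check the confidence interval for wild type versus mutant, too. FITC-dextran is noisy, and eight mice can hide a partial effect, especially if they shared few cages. Plot permeability against serum IPA for each mouse, marking group and cage.

For the next experiment, repeat the three groups in a community confirmed to make no IPA with the mutant, and add IPA supplementation to extra mutant and species-free groups. Use several cages each, standardize fasting and bleed times, and add an independent readout such as Ussing chamber flux.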